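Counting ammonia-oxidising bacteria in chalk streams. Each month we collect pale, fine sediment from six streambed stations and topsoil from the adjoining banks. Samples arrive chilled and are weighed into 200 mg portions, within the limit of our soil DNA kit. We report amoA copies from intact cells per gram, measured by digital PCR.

Most people would bead-beat the whole portion, but even this load can lose more DNA than attached cells contribute.

1. Spike replicates with counted gram-positive and gram-negative cells, because free DNA bypasses lysis.
2. Wash, settle solids at 500×g, and pellet the supernatant at 10,000×g, separating cells before lysis.
3. Extract pellet, solids and both combined. Returning solids can help with soil yet leave sediment recovery below 1%.
4. Wherever combining recovers less spike than the pellet alone, keep solids out.
5. Repeat for every matrix, because laboratories report mixed results.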